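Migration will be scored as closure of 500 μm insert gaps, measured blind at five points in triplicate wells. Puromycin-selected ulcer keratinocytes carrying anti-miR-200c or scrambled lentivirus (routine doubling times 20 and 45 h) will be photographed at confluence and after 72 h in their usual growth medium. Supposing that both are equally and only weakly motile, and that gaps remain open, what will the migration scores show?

Let's start with what can fill a gap: cells crawl into it, or they divide and push the sheet forward. We have assumed that crawling is weak and equal, but nothing in the usual growth medium stops division. Over 72 h, a 20 h doubling time allows 3.6 doublings, or roughly twelvefold growth, whereas 45 h allows 1.6 doublings, or roughly threefold.

Could confluence remove that difference? Crowding will slow both cultures, so we shouldn't expect those full increases. However, lifting the insert gives the edge cells free space, and they have three days to divide into it. Each edge has only 250 μm to cover, roughly ten cell widths, so even a few extra rows would shift the score substantially. With so little motility, growth probably supplies much of the advance, and because the gaps stay open, no ceiling hides the difference.

We should therefore expect greater closure with anti-miR-200c, falsely suggesting faster migration despite equal motility. To measure migration, we should arrest division in both lines with a mitomycin C pretreatment titrated to preserve viability, confirm arrest with EdU, and image over about 12 to 24 h, or track individual cells. The two lines should then score alike.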